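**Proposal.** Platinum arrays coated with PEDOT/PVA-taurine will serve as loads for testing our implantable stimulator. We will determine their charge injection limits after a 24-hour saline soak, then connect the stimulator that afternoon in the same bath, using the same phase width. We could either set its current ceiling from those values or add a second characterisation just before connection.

**Review.** Reusing an as-fabricated figure always makes me ask what happens to the material in the meantime, since intervening treatment can invalidate it. Arrays of this type destined for surgery are dried and sterilised with ethylene oxide, which tends to depress the injection limit even when storage capacity seems unaffected. Those need pulse testing again once rehydrated.

Yours never leave the bath. With neither drying nor sterilisation between measurement and use, that loss has no opportunity to arise, and a second session would merely repeat the first. Take the first option, and set the ceiling from the post-soak limits with your normal margin.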